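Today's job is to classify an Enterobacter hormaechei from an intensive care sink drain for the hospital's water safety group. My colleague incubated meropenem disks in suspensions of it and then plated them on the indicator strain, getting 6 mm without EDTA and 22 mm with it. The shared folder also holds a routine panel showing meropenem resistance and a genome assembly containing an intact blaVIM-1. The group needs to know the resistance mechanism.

Could EDTA be acting on the bacteria instead of their enzyme? I would pursue that for a susceptible or uncharacterised isolate, where a heavy load of cells with only a chromosomal serine β-lactamase might produce these zones. Here, though, the assembly contains VIM-1, a zinc-dependent carbapenemase that explains both the measured resistance and the EDTA response. I can therefore read the disks normally: 22 minus 6 is 16 mm, and positivity requires at least 5 mm. My summary will identify the drain isolate as producing a VIM metallo-β-lactamase.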